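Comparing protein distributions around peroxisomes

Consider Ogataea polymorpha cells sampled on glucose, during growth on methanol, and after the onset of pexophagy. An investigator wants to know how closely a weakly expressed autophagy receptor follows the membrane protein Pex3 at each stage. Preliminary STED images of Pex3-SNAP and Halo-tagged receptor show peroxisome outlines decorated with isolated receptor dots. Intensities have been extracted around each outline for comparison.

An image can locate a protein without supplying a profile fit for correlation. Self-labelling tags mark only some molecules, and STED samples few molecules and photons per spot. A scarce receptor's profile therefore largely reflects chance, sometimes even after induction.

Observed r ≈ true r × √(q1 × q2), where each q is the real fraction of a channel's variance. Fractions of 0.9 and 0.1 would reduce 0.7 to about 0.2. Changing abundance can thus imitate changing colocalisation. The essential decision is to choose each channel's tag and imaging mode separately.

1. Fuse Pex3 to Halo, which generally labels more densely than SNAP. Image it by STED with a permeable dye such as silicon rhodamine.
2. Fuse the receptor to GFP and record it confocally, before or interleaved with STED. Check registration.
3. Pilot the lowest-expression condition. The preference for GFP rests on observed signal quality rather than a measured bias, so verify that its profiles are usable. Confirm location by STED in a separate receptor-Halo strain. Adopt dual STED only if both profiles are adequately labelled and reproducible, remembering that repeat frames reveal photon noise but not incomplete labelling.
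4. Match growth time and organelle size, since a single large peroxisome can give way to a cluster as methanol cultures age.
5. Trace each Pex3 contour, sample both intensities and calculate Pearson's r. Report its distribution alongside receptor intensity, and compare it with circularly shifted profiles.
6. Compare mean receptor intensity on exposed membrane and at contacts. One coefficient hides redistribution, and unresolved neighbouring membranes can inflate it.

The result describes co-distribution at confocal resolution, roughly 250 nm. Near-zero values from dim organelles, or those below that size, do not establish independence.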